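**Study guide: interpreting an inactive construct**

An inactive enzyme control should match the normal preparation in everything but catalysis. Mutating the phosphorylated aspartate of the yeast pump Drs2p, however, also slashes the yield of both its subunits, possibly by weakening their association. The control ends up lacking protein as well as activity.

Likewise, trimming the final residue from a docking site for 14-3-3 proteins seems a clean test of binding. But the site must be phosphorylated to work, and trimming hinders that too, so moderate weakening can resemble total failure in cells. In both cases, one readout conceals two losses.

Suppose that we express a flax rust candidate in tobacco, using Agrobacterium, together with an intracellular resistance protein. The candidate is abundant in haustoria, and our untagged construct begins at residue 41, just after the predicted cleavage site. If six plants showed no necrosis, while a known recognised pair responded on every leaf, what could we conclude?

An altered molecule is again standing in for the original, although an alteration can disturb anything that relies on the affected part.

| Case | Intended change | Additional loss |
|---|---|---|
| Pump | No catalysis | Yield |
| Docking site | One binding contact removed | Phosphorylation |
| Candidate | No secretion | Possibly stability or recognition |

The control shows that the leaves can respond, but says nothing about whether all 40 missing residues were dispensable. We could conclude only that this construct is inactive. Calling the candidate unrecognised risks a false negative.

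Predicted boundaries beyond about 30 residues are doubtful. Cutting there can eliminate recognition although a slightly longer protein, or the intact precursor, causes strong necrosis. Because other effectors fail as precursors, obtain the whole coding sequence and compare it with deletions of 20, 25, 30, 35 and 40 residues. Use the same vector throughout, include patches without the resistance gene, and retest negatives in resistant and susceptible flax where possible.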